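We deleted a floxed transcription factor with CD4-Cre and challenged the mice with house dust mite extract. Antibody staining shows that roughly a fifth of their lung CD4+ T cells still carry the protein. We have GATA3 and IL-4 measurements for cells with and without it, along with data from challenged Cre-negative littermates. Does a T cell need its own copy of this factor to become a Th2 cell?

Model a cell's response roughly as R = a × s, where a is its own competence and s is the inducing signal. Th2 cells supply IL-4 to one another, so s depends on the gene-sufficient fraction, f.

Neighbors share s, so undeleted and deleted cells differ by (a₁ − a₂) × s. At f = 0.2, s may collapse and hide even a large difference in competence. If undeleted cells respond worse than littermate cells, their resemblance to deleted cells is therefore inconclusive.

To expose the difference, restore s. In mixed bone marrow chimeras, f = 1 − md, where m is the mutant share and d is deletion efficiency. Equal mixing gives 1 − 0.5 × 0.8 = 0.6.

Reconstitute irradiated CD45.1 hosts with CD45.1/CD45.2 control and CD45.2 mutant marrow. Challenge after at least eight weeks, and compare donor GATA3+ IL-4+ frequencies, paired by mouse. Mutant failure beside responding controls shows an intrinsic requirement.

IL-4 shortage is an inferred mechanism, so verify that control donor cells respond strongly, and reduce m if they do not.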